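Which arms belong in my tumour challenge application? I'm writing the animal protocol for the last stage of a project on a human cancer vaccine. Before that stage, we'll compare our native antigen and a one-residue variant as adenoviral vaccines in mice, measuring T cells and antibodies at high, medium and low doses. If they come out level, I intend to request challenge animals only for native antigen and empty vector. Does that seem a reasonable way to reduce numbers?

Put a small selection stage ahead of the challenge, and keep the variant on the protocol. A variant that comes out level in adenovirus, even at several doses, can induce stronger T cell and antibody responses as mRNA and stronger antibodies as adjuvanted protein. This is established for a HERV-K envelope mutant in mice, so for your construct I'd count a tie as unresolved. Cutting the arm could remove your better immunogen.

I would write in these steps.

1. Make sure the adenoviral series goes low enough for the native antigen's responses to fall clearly. If the constructs separate there, rank them at that dose. If they stay level, go to step 2.

2. Request about ten mice per construct for an mRNA prime and boost. Each intramuscular dose is 1.5 µg in lipid nanoparticles, in 100 µL split across the hind legs.

3. Measure antibodies by ELISA and IFN-γ/TNF-α double-positive splenic T cells after 5 hours with peptide. Expect weaker responses overall than with adenovirus, so use native-antigen mRNA as the comparator.

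4. If protein is easier to obtain, you can compare antibodies that way instead. Give 5 µg subcutaneously in 100 µL of 1:1 AddaVax:PBS, and test sera at 1:50 on cells expressing the native antigen.

5. Since the goal is a human vaccine, compare both vectors and empty vector in donor-matched human monocyte-derived dendritic cells. Begin at a multiplicity of infection of 50 and read surface antigen and viability at 48 hours. This needs no mice and shows whether the constructs behave differently in human cells.

Stronger responses as mRNA would not establish better tumour protection or a better adenoviral vaccine, so the challenge should compare both antigens in the same format. Request twenty mice for the mRNA stage, plus variant, native and control challenge arms, with the variant arm going ahead if the selection stage shows an advantage.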